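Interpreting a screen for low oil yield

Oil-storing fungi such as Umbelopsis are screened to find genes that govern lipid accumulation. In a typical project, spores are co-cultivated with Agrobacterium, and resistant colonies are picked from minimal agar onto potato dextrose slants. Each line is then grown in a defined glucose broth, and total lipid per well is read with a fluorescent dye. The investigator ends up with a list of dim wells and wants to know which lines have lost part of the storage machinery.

A well can be dim because it contains little fungus. One cause is auxotrophy, the inability to make a needed nutrient. Selection on minimal agar seems to exclude this, but a colony on that plate was never growing alone. Untransformed hyphae and bacteria may have fed it until it reached the rich slant. Such feeding is a proposed explanation, whereas a line's ability to grow unaided is easily checked.

The screen magnifies even rare survivors. Their share of hits is f × p / h, where f is their frequency in the collection, p is their probability of scoring as a hit, and h is the overall hit rate. In broth lacking their nutrient, p is nearly one, so a 2% hit rate concentrates them about fiftyfold.

Work through the hits in this order.

1. Recover each from a single spore on rich agar, confirm that bacteria are absent, and wash the spores to reduce nutrient carryover.
2. Spot equal numbers on rich agar, selection agar without antibiotics, and solidified screening medium. Include the parent, and separate strains so that they cannot feed each other. Record diameter and density after about a week.
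3. Repeat on minimal agar with sucrose, glycerol, ethanol or an organic acid as the sole carbon source.
4. Treat good growth only on rich agar as possible auxotrophy, poor growth throughout as a general defect, and failure on certain carbon sources as a utilization defect.
5. Supply candidates with amino acids, vitamins and nucleobases, first in pools and then individually. If the medium uses nitrate, try ammonium to reveal assimilation defects. Poor growth alone does not establish a biosynthetic lesion, because peroxisome mutants can look similar.
6. Weigh biomass from the screening broth, and see whether supplementation restores both growth and lipid. Tally the classes, and verify genes by complementation or independent deletion.

Lines that reach normal biomass alone in unsupplemented minimal broth, yet remain dim, are the best storage candidates.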